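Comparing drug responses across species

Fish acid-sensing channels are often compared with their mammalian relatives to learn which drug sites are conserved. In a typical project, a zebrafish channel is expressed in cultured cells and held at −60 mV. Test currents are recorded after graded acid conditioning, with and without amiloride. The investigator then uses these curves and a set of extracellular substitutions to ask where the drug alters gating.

Substitutions alone cannot settle this, because they may abolish modulation by disturbing gating while binding remains. Inspect their drug-free curves first. Then repeat the wild-type measurements at positive voltage in matched solutions, comparing block, decay and the control-minus-drug midpoint individually. An effect that fades with block suggests action within the membrane field, whereas one that persists suggests action outside it. In mammalian ASIC3, amiloride's midpoint shift largely disappears while decay remains slowed. A fish channel may differ, so every effect requires its own test.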